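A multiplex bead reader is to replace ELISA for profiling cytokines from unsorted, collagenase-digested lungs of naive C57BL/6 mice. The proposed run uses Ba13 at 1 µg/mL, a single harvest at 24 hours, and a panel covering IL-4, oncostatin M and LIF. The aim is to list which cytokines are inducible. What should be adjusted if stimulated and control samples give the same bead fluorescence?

Look at the culture conditions before adjusting the reader, because beads cannot detect cytokine that was never released. In this kind of digest, Ba13 at 1 µg/mL leaves these three analytes at control levels, while the anti-FcεRIα clone MAR-1 induces them. The late harvest adds a second problem, since background is higher at 24 hours and LIF is no longer elevated even with MAR-1.

Experience with these antibodies is mixed across labs, so verify the difference locally. Aliquot one digest at a million cells per well. Test MAR-1 at 1 µg/mL beside Ba13 at both 1 µg/mL and a larger dose, each with its matched isotype. Run the 3-hour supernatants on the panel, looking for IL-4 above isotype as the sign of activation.

Ba13 remains an option if either dose raises your analytes. Should every condition stay flat, check basophil counts, viability and recovery of spiked standards. Plan the full profiling run with MAR-1 at 1 µg/mL and a 3-hour collection.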